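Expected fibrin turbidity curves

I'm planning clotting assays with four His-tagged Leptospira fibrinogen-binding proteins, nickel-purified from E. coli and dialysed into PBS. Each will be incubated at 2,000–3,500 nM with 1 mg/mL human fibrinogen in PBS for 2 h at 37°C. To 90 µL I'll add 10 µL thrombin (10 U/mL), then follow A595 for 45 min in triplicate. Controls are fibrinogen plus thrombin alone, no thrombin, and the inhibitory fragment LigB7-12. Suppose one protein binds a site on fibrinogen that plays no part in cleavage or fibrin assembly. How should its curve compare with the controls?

At 595 nm I'm measuring scattered light, which depends on how much fibrin forms and how thick its fibres are. Fibrinogen at 1 mg/mL is about 3 µM, so the test protein is roughly equimolar and could occupy many molecules. At an uninvolved site, though, it should leave cleavage and assembly free to proceed.

Could protein load alone lower turbidity? Assuming a 30–50 kDa protein, I'm adding roughly 0.06–0.18 mg/mL, far too little for appreciable crowding. Bound protein might add slightly to fibre mass, which would nudge scattering upwards.

I also wonder about purification carry-over, since salt, imidazole or urea can alter clotting. Ordinary dialysis with buffer changes dilutes these a thousandfold or more, and the protein arrives in the same PBS as the controls, so I wouldn't expect a noticeable effect.

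I therefore expect the curve to lie close to fibrinogen plus thrombin alone, with a similar short lag, rise and plateau at the final 1 U/mL thrombin. The no-thrombin wells should stay flat, and LigB7-12 should give a slower or lower curve. A normal curve is entirely compatible with this protein binding fibrinogen.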